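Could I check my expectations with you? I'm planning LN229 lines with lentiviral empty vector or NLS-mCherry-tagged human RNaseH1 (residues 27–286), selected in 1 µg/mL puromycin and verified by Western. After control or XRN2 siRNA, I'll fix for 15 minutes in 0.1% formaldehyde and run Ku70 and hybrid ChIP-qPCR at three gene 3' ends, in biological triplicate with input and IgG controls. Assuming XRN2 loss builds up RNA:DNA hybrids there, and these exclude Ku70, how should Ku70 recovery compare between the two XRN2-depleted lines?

Let me follow the model through. With XRN2 depleted, hybrids accumulate at those 3' ends. In the empty-vector line nothing extra removes them, so on your assumption Ku70 is kept off the DNA and its recovery is low. In the RNaseH1 line, the enzyme degrades the RNA strand of the hybrids, which should lift that exclusion.

I do wonder where the enzyme will end up, since native RNaseH1 also enters mitochondria, and effects there could be mistaken for nuclear hybrid removal. That would require the mitochondrial targeting sequence, though, which lies in the first 26 residues. Your construct starts at residue 27 and carries an added NLS, so it should be predominantly nuclear. There is no good reason to expect enough mitochondrial protein to affect this comparison.

The fixation is light at 0.1% formaldehyde, which may limit absolute yield, but both lines get the same treatment, so it shouldn't change the direction of the difference. I'd express each ChIP as percent input, judge it against IgG, and compare each XRN2-depleted sample with its own control-siRNA sample as well as with the other line.

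The hybrid ChIP should give you the mirror image of Ku70. Hybrid signal should rise after XRN2 knockdown in the empty-vector line and rise much less, or stay near baseline, with RNaseH1. The size of the Ku70 rescue may differ among the three genes, depending on how many hybrids form and how completely they are cleared, so I wouldn't insist on full restoration everywhere.

So I'd expect higher Ku70 recovery in the XRN2-depleted RNaseH1 line than in the XRN2-depleted empty-vector line, with the clearest gain at the sites where hybrid signal falls most.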